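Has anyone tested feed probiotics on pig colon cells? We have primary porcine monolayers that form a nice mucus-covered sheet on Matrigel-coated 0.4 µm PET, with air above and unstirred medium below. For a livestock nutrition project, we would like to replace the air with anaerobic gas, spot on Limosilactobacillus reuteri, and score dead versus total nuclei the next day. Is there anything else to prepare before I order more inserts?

Order some 8 µm PET and collagen I too. Human colonic sheets on your present support can thrive in air yet mostly die or detach with anaerobic gas and even friendly bacteria. You might blame a harmless probiotic for that. Larger pores alone prevent confluence, but adding a thin, anchored collagen film keeps the sheet together. It may soften the surface and spread nutrients, though that is unproven.

Start with membrane having 100,000 pores/cm². Give it 5 minutes of plasma, an hour in 5% aqueous 3-aminopropyltriethoxysilane, a wash, and 30 minutes in 1% glutaraldehyde. Let it air-dry.

Make 1 mg/mL rat-tail collagen I in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate, and enough NaOH to match the stock's acetic acid. Rest the membrane on silicone, pipette 200 µL into a 12 mm diameter mold on top, and gel for 30 minutes at 37 °C. Remove the mold, dry for at least 5 hours at 40 °C, and give it three water rinses.

Fix it to an oxygen-impermeable insert using medical double-sided tape. Follow with 70% ethanol, drying, a PBS rinse, and 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.

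Allow six days submerged and four under air. From draining onward, feed Wnt/R-spondin/noggin medium adjusted to 20 ng/mL Wnt-3a, plus 33 ng/mL vasoactive intestinal peptide. Plug the top in an anaerobic chamber, move to your ordinary incubator, and check that apical oxygen drops under 1% in about 18 hours.

The evidence is narrow and may not transfer to pigs, so take each animal's cells through the entire exposure on both supports. Add whole-membrane coverage to your scoring, because detached cells leave no nuclei to count. Check central and peripheral mucus with 1 µm beads. Keep your one-day endpoint, as death rises afterward, and include uninoculated composites, which can release extra IL-8 by themselves.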